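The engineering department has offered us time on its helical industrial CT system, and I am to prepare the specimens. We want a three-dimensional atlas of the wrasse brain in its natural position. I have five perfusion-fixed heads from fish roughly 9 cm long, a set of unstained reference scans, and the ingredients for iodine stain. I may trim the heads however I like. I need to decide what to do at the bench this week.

Most people would drop the heads straight into iodine and trust such a good scanner to cope. But a helical path only addresses artefacts of cone-beam geometry. The source still emits a spread of energies, and iodine-rich lenses will preferentially absorb the lower ones. The resulting shadows could enter my atlas as false boundaries, however tidy the reference scans look.

So I will begin by extracting the lens from each eye. I need to keep the tissue wet, incise a little of the limbus at the cornea's border, and release the lens from its suspensory ligament and focusing muscle. It should come away with no pull on the globe. Taking whole eyes could disturb the optic nerves and brain, so the cups stay in their sockets.

I can leave the bone alone, as iodine finds its way into heads this small in days. I will allow four days initially, stirring each at room temperature in 50 mL of 1% iodine and 2% potassium iodide (w/v) in water, made fresh each morning. Support for the lens effect is limited to early observations, so I will scan one head at each change and look for both orbital streaks and complete penetration.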